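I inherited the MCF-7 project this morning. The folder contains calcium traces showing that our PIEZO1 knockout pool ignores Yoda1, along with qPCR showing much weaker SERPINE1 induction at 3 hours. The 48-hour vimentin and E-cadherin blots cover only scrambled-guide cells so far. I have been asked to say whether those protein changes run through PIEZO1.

I can't tell yet. Knockout often erases even four-day Yoda1 effects, but proteins can keep responding despite absent calcium signals and blunted transcripts. Longer exposure might open other routes. Reports conflict, so these cells need checking.

I'll blot both genotypes with time-matched vehicle in three independent runs. Each protein gets its own R = log(treated/vehicle in knockout) / log(treated/vehicle in scrambled), with an interval. Zero means fully dependent, and one means independent. If something remains, I'll need validated null clones before saying "off-target", because my pool could hide functional cells.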